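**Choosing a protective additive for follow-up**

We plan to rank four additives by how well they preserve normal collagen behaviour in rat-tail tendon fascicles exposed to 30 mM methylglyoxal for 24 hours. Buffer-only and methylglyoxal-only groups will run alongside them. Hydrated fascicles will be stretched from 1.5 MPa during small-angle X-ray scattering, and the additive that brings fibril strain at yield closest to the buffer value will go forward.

1. **Compare starting periods across all groups before calculating any strain.** Take D₀ from each run's first frame, at matched pre-stress and hydration. This methylglyoxal exposure shortens D₀ in rat-tail tendon by close to 2 nm, which adds roughly three percentage points to (D − D₀)/D₀ at a given period. An additive could therefore lower strain by preserving the starting period or by lowering the period at yield, and a strain ranking would confuse the two. Measure every additive group, since its D₀ cannot be assumed.

2. **Decide whether the differences matter.** Untreated fibrils lengthen their period by just 2–3 nm before tissue yield, so even 1 nm is substantial. Ordinary strain suffices for any comparison where the gap is within measurement precision or small against the buffer group's extension.

3. **For larger gaps, begin with absolute D at yield.** Define yield by a 0.2% strain offset on the tissue curve. Do not substitute D − D₀, because it carries the same shifted starting value.

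4. **Separate the two contributions.** For each group minus buffer, calculate Δextension = ΔD_yield − ΔD₀. If an additive group started 1.5 nm short and also yielded 1.5 nm short, its Δextension would be zero. Its strain would look almost normal although both periods were abnormal.

5. **List both terms with strain and stress.** Fibrils at the same period can bear very different loads, so a normal period alone does not demonstrate normal mechanics. Avoid describing excess strain as mere recovery of the shortening, which remains unproven.

6. **Assess stiffness separately.** Divide tissue stress by the fibril area fraction, about 0.74, plot it against absolute D, and take the steepest slope in MPa/nm. Methylglyoxal alone does not detectably alter this slope, so it makes a poor score for protection.

7. **Select on the full set of values.** Advance the additive that keeps starting period, yield period and yield stress nearest to those of the buffer group.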